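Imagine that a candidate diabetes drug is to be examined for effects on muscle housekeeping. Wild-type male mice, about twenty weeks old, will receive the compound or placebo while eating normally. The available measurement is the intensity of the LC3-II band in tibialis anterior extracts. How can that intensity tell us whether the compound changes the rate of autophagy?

Measure the rise in LC3-II caused by colchicine, and establish that it occurs in fed placebo mice before comparing treatments. The reasoning follows from what sets the band's intensity.

LC3-II is made as autophagosomes form and is lost as they are cleared:

Final amount = starting amount + amount made − amount cleared.

Fast and slow turnover can therefore leave identical bands. Now take two matched groups and restrict clearance in one with colchicine. Assuming equal starting amounts and production, subtraction gives:

D = LC3-II with colchicine − LC3-II with vehicle = clearance prevented.

D estimates flux, and the compound's effect is D(compound) − D(placebo). If neither D is distinguishable from zero, that effect also comes out near zero, although no flux has been measured. D is usually positive in fed mice, but it is not consistent between labs. The procedure follows.

1. Determine D(placebo) first. Give fed mice 0.4 mg/kg colchicine or vehicle intraperitoneally on each of two days, and blot with a loading control and an LC3-II-positive lysate.
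2. If D is clearly positive, run compound and placebo arms fed, each with both injections.
3. If the lysate gives no band, correct the blot. If it does and D is near zero, reassess dosing, sensitivity and replication.
4. If those are adequate, basal flux is unresolved. An incomplete block or very low turnover might explain this, but neither is established, and D cannot distinguish them. Do not pursue a stronger block, because 0.6 mg/kg can be deadly.
5. Increase production instead by fasting additional groups during treatment, which yields marked accumulation in this muscle in such males. Do this also if induction is the question. The heavy weight loss requires explicit ethical approval, free water, close supervision and humane endpoints. Minimize the duration, piloting anything under two days.
6. Since fasting changes production, calculate D separately for each feeding condition, compare treatments within it, and label fasted D as induced flux.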